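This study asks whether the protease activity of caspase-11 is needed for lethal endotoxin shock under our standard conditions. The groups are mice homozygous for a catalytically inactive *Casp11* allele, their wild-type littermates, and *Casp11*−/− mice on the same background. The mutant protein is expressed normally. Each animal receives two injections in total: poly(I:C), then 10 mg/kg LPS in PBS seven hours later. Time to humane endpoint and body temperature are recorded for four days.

**Challenge dose.** We will retain 10 mg/kg, provided that it remains lethal to wild-type mice and spares most null mice. Death at such a dose can require TLR4 as well as caspase-11, even after poly(I:C). That matters when rescue is used to identify a compound's target, because a TLR4 blocker would also protect. Such work needs a challenge that primed *Tlr4*−/− mice do not survive.

Here the intervention is a defined mutation, so its target is already known. A parallel requirement for TLR4 would not weaken the conclusion that caspase-11 activity is necessary. Raising the dose would only narrow the contrast.

**Primary analysis.** We will plot Kaplan–Meier curves and compare mutants with wild-type littermates by a two-sided log-rank test. Humane endpoints, scored blind to genotype, count as events, and survivors are censored at 96 hours. Null mice provide the reference for complete loss of function, and temperature is a secondary outcome.

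**Interpretation.** Protection of the mutants will be read as showing that lethality requires caspase-11 protease activity under these conditions.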